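Finding little hormone in a dissected crab organ, a physiologist would reasonably suppose that it had been secreted. But one molting hormone is concentrated in small, fragile regions, and leaving those in the animal can imitate almost complete release.

Plasma analysts risk a similar mistake when they precipitate proteins, since bound steroids can leave with the pellet and the remaining liquid reads low. In both procedures, location or attachment decides what reaches the measurement.

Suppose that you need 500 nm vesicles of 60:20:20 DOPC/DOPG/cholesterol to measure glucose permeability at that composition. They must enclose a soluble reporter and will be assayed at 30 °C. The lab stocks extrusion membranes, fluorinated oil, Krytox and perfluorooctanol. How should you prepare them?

Droplet fusion provides size and loading together, but also creates a waste fraction. Like the missed tissue or the pellet, the oil may take a disproportionate share of something. In cholesterol-free vesicles, DOPC is retained about a third as well as DOPG, probably for this reason. Suspect DOPG enrichment here too, which would assign your permeability to the wrong membrane. Cholesterol's retention is unknown.

Since no way of preventing the loss is established, use droplets with a calibrated starting mix:

1. Analyse a pilot and its input by LC-MS, with internal standards for all three lipids.
2. Divide final by initial standardised signals, and normalise to DOPG to obtain retentions rᵢ.
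3. Convert targets tᵢ to starting fractions xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ).
4. Treat this recipe as provisional, and also prepare mixtures on either side.
5. Measure each finished composition. If none is close enough, compromise on size and extrude.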